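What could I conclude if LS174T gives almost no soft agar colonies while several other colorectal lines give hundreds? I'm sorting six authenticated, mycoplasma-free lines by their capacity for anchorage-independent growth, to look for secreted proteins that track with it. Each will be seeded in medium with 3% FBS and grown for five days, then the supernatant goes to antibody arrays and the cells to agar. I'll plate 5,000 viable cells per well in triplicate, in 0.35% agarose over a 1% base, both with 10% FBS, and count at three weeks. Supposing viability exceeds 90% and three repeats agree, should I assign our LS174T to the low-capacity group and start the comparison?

Hundreds of colonies from other lines would show that the agarose and medium support growth. Authentication and mycoplasma testing remove two common explanations for an odd result, and three agreeing repeats make a plating accident unlikely. Near absence of colonies would therefore be a real property of LS174T cells prepared this way.

The preparation, however, is part of what is being measured. Every cell reaches the agar after five days in 3% serum, in medium left to accumulate secreted proteins. Lines differ in serum dependence and in how quickly they exhaust their medium, so identical treatment need not leave them in equivalent condition. LS174T is a tumorigenic, mucin-producing line that retains some ability to differentiate, and it could emerge arrested or poorly clonogenic while the others keep cycling. Viability above 90% would not exclude this, since it generally reports intact membranes and says little about the ability to divide repeatedly. Repeats would reproduce the same effect.

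Three weeks with 10% serum should rescue a brief, reversible slowdown, which reduces the concern. It would not necessarily rescue differentiated or stressed cells that must restart alone and without attachment. This is only a risk, but its consequence is substantial. The supernatant comes from those same cultures, so proteins released in response to deprivation could appear to track with low anchorage independence. With only six lines, one misassigned member could determine much of the candidate list.

The two readings can be separated without extending the schedule. Alongside the planned wells, plate LS174T taken from subconfluent growth in 10% serum, with one other line treated likewise as a reference. If LS174T still gives almost no colonies, assign this stock to the low-capacity group and start the comparison. If it forms colonies well, the failure came from the preculture, and the panel should be ranked from routinely grown cells, with supernatants collected over a shorter conditioning period. Make the assignment only once that parallel plate has been counted.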